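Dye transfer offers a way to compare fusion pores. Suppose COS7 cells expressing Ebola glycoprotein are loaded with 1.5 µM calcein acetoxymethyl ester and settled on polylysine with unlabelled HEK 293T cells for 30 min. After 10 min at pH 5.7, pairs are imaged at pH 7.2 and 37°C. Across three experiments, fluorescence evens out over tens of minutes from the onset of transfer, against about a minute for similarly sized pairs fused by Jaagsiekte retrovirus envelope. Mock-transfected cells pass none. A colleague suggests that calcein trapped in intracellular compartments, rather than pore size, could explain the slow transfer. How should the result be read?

Follow a calcein molecule through your experiment. It enters the COS7 cell as a neutral ester, is cleaved by esterases and becomes a small, highly charged dye, mostly in the cytosol. Some ester may be cleaved inside organelles, and some dye may be taken up by them during the 30 minutes of settling, so your colleague's mechanism exists. But free calcein crosses a cell in seconds. To stretch transfer from one minute to tens of minutes, most of it would have to be held somewhere and then released slowly.

That fits your observations poorly. Dye shut in organelles would largely stay there, giving a quick transfer of the free fraction followed by a persistently brighter, often punctate donor. Your pairs even out, so the bulk of the dye is mobile. Also, assuming the same loading and handling, calcein in the Jaagsiekte pairs has had the same opportunity to become trapped, yet it equilibrates in about a minute. Ebola glycoprotein would have to cause massive, reversible sequestration of its own, and there is no good reason to expect that.

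The molecule also sits through ten minutes of external acid, which could slightly alter its brightness or the cell's leakiness. It is imaged back at pH 7.2, however, and leaked dye would be diluted into the bath and could not enter the neighbour, consistent with your mock result. Because you time transfer from its onset, a longer wait for the pore to open does not explain the difference either.

Read the slow transfer as a restriction at the connection between the cells. With similar cell volumes, total permeability to calcein is roughly tens of times lower for Ebola glycoprotein, most plausibly because its pores stay small and enlarge slowly under these conditions. You cannot convert that into an exact diameter, since pore number and time spent open also contribute, but trapping is not a credible explanation.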